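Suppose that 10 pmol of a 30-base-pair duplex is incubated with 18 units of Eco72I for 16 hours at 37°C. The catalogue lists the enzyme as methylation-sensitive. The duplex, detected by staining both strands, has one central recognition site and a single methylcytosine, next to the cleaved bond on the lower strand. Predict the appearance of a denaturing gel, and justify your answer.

Model answer. A qualitative label is our only ground for thinking that one small alteration abolishes activity. Inhibition often leaves a residue, which prolonged incubation can make conspicuous. In isolated retina, for example, standard receptor blockers can leave darkness signals running, probably through incomplete block of one receptor type.

Here the inhibitor is a methyl group on one of two strands. Predicting a single intact band would underestimate cutting, and any product would be misread as unmethylated contamination.

I expect intact and cleaved bands of very roughly equal strength. That proportion is an empirical property of Eco72I at 1.8 units per pmol for 16 hours, and cannot be deduced from the methyl's position or the calculated enzyme excess. To confirm it, run three companion duplexes. Unmethylated DNA should be completely cut, upper-strand-methylated DNA partly cut, and fully methylated DNA almost untouched.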